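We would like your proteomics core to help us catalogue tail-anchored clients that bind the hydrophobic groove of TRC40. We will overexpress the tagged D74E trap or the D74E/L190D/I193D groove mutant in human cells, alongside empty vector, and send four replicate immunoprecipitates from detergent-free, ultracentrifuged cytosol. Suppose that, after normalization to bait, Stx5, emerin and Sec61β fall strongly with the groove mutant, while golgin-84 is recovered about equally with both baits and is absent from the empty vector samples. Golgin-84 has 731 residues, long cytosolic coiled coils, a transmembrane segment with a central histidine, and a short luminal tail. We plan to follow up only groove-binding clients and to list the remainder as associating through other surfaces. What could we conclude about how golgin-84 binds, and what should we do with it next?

Equal recovery would show that golgin-84 associates with TRC40 in a way that tolerates L190D/I193D. Whether it binds outside the groove depends on what state the recovered protein is in.

Its absence from the empty vector samples argues against bead background, and ultracentrifugation makes co-purifying membranes unlikely. Full-length golgin-84 in detergent-free cytosol probably has something shielding its transmembrane segment, and TRC40 is a leading candidate. A cleaved, anchorless fragment is possible, though peptide coverage may not reveal this because membrane segments are often missed.

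Endogenous TRC40 could pair with the mutant bait and restore some binding, but the loss of Stx5, emerin and Sec61β argues against general rescue. Those controls, however, establish only that the mutant rejects those three anchors. Two substitutions add negative charge to a large hydrophobic surface without necessarily abolishing it. An anchor with a central histidine might tolerate that change, or even form a polar contact with an introduced aspartate. Loss of competing clients could also offset weaker affinity. Discarding a real groove client is therefore a risk.

Binding elsewhere remains plausible too. The coiled coils could contact TRC40 directly, or a partner such as the BAG6 complex could hold the anchor while docked on the bait. Each of these arrangements could give equal recovery, so more replicates would not distinguish them.

Golgin-84 should therefore be listed as “TRC40-associated, insensitive to L190D/I193D, binding site unresolved” and kept in the follow-up. The next experiment should compare full-length protein, an anchor deletion and the tail anchor on a soluble carrier against both baits, with recovery normalized to each construct's cytosolic input. Binding of the deletion would support another surface, although dimerization with endogenous golgin-84 could mimic this and should be excluded by depleting it.

The expectation, held with moderate confidence, is that binding will follow the anchor. That would support client status, while assignment to the groove itself would still require site-specific crosslinking from groove residues.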